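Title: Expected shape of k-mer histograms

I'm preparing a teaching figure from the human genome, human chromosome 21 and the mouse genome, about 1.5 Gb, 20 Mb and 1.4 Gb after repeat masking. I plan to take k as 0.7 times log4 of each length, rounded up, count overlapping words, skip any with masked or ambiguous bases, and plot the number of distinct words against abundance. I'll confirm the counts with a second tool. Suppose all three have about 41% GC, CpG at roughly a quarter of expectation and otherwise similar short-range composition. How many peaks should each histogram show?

Your rule gives k = 11 for both genomes and k = 9 for chromosome 21. That means about 4.2 million and 262,000 possible words, with mean abundances near 360 for human, 330 for mouse and 76 for the chromosome.

The shape comes mainly from CpG depletion. Each CpG makes a word roughly four to five times rarer, allowing for its GC content, so words fall into classes with zero, one, two or more CpGs. About half of all 11-mers have none, nearly 40% have one and about 10% have two, with 9-mers leaning a little more towards none. Differences in base composition broaden each class, but the spacing is large enough for the main ones to show.

I did wonder whether the 75-fold difference in length could leave chromosome 21 with a single peak, since low counts blur neighbouring classes. Shortening k absorbs most of that difference, however. As rough estimates, the zero-, one- and two-CpG classes should centre near 600, 120 and 25 occurrences in the genomes, and near 110, 25 and 5 in the chromosome. Counting noise on the last three values is about 10, 5 and 2, well below the gaps. You would need several times less sequence at the same k for noise to erase the overall structure, although the chromosome's lowest peak will be less sharp.

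Expect all three histograms to be multimodal, with about three peaks, corresponding from right to left to zero, one and two CpGs. Words with three or more will mostly crowd against the left edge. Human and mouse should look almost alike, and chromosome 21 should show a similar pattern at about a fifth of the abundance. Use fine bins at the low end, crop the long right tail and colour by CpG count, which will make the broad, partly overlapping peaks easy to teach.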